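A pepsin digest of the milk protein lactoferrin that barely inhibits bacteria is easily written off as a poor candidate. The fault may lie with the heat used to stop the pepsin, which can greatly reduce potency, possibly by making active fragments unfold or stick together.

A poor yield in methylation sequencing of long DNA similarly invites extra amplification. Yet the hot step that separates the strands probably breaks some, and further copying cannot restore them. Both shortfalls look like weak starting material but can arise during handling.

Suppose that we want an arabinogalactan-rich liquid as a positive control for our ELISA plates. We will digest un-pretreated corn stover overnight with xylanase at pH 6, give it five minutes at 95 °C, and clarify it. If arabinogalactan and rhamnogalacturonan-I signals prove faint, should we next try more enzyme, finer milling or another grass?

All three options send the product through the same heat, as the peptides and DNA strands are sent. Raw grass sheds these glycans even without enzyme, but a heat stop can remove much of their soluble signal, probably by precipitating attached proteins. More enzyme, like more amplification, would miss that loss, and we might discard a good source. Change the stop first:

1. Repeat the digest with replicate no-enzyme controls, plus an extra control set to be heated.
2. Put everything except that set on ice for five minutes.
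3. Spin at 4,000 × g for 15 minutes at 4 °C, and filter through low-binding 0.2 µm membranes.
4. Snap-freeze single-use aliquots, store at −80 °C, and thaw on ice just before coating.
5. Compare the controls at one dilution. If heat is responsible, the unheated ones should read higher. Restore heating only where they agree within replicate variation.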